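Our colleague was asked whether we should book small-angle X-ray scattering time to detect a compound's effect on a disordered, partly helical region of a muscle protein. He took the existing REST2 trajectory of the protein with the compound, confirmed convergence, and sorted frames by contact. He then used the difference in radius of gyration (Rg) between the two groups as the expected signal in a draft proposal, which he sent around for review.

This draft could commit beam time to a contraction that does not exist. Noncontact frames can be roughly 1 Å more swollen than separately simulated free protein, despite convergence. Whether that happens here needs checking.

He should run a compound-free simulation under otherwise matched conditions and subtract its Rg from the bound and all-frame means, propagating blocking errors. The all-frame difference estimates the net change at the simulated concentration. He should also compare populations on an Rg–helicity map. Compact helical states may increase with no mean contraction, which would favor a helicity-sensitive experiment.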